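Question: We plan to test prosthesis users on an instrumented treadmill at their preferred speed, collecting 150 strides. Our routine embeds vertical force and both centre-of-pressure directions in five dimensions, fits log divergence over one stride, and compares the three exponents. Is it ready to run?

Best answer: You have one operating point for several different measures, which can make a poor match look like a weak response. A DNA-based sensor can fall silent at one temperature while still binding its target, probably because its resting shape shifts.

Your operating point is the one-stride fit. If vertical divergence plateaus sooner, its slope will be lowered and the ranking could mislead.

In healthy adults, the steep phase lasts about 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral centre of pressure, and longer for anteroposterior, unpredicted by waveform period. Those timings may not hold with a prosthesis, so first plot pilot curves until they flatten. If their bends differ and the steep phase supplies most of the height, fit between 10% and 90% of each curve's rise, and verify the fits by eye.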